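At least one floxed mouse allele behaves much like a null without Cre, even with its loxP sites in introns and its selection cassette removed. Cre-negative homozygous (fl/fl) embryos lack the same brain nucleus as Cre;fl/fl embryos, while Cre;fl/+ controls have it. The usual comparison of Cre;fl/fl with Cre;fl/+ hides this. You would credit the defect to local deletion and claim that the gene is needed in the Cre lineage, when the defect arises without Cre at all.

**Why would this happen without Cre?**

The likely explanation is that the engineered allele supplies too little functional protein. One unproven possibility is that a loxP site disrupts an intronic element needed for RNA processing. An unintended mutation introduced during targeting could give the same result.

**Would I notice it in the transcript?**

Do not count on it. Before the nucleus is lost, antibody staining there is already undetectable, yet the in situ signal persists, although it looks weaker. By qPCR, the transcript reportedly trends lower without a significant change.

**How widely does this apply?**

This is known for one allele of the developmental gene Lhx5. Without Cre, it also produces null-like defects elsewhere in the forebrain, and homozygotes are rare after weaning. A neighbouring region that expresses the gene keeps its markers, so one normal-looking tissue does not clear an allele. How often other cassette-free alleles fail this way is unknown, so include Cre-negative homozygotes by default.

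**How do I check my own line?**

Add a few Cre-negative fl/fl littermates to your planned phenotype assay and protein stain, beside stage-matched fl/+ or wild-type, Cre;fl/+ and Cre;fl/fl animals. Stain before the affected structure is lost. If Cre-negative homozygotes have normal protein and phenotype, attribute defects unique to Cre;fl/fl to deletion in the recombined lineage. If they are affected, genotype them for the deleted allele, which a Cre-carrying parent can pass on. Once that is excluded, report that the floxed allele is impaired without Cre, and credit Cre only with any additional defect.

**What if Cre-negative homozygotes have the same defect as the conditional mutants?**

The line can still serve for general loss-of-function work, though it should not be assumed to be a complete null. To locate where the gene is needed, the first thing to try is another allele or tissue-specific rescue. Before redesigning, sequence the allele and its cDNA. With the present line, drop the tissue-specific claim.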